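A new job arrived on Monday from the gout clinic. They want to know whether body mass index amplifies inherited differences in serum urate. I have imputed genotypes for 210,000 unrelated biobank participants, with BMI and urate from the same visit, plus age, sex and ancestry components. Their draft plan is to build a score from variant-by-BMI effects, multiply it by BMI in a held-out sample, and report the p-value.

Before running anything, I should ask what their test would do if urate modified the genetics of BMI. BMI is heritable, and I can't exclude that. Measured BMI would then include g×urate, where g is a genetic value. My scan would pick up g's variants, and the final product would contain about g²×urate. I'd be predicting urate from itself. The coefficient would be biased, so the signal would survive robust standard errors and could replicate elsewhere.

The essential change is to multiply by BMI's additive polygenic score, which doesn't carry g×urate. Here is my plan.

1. I'll split participants 80:20 into discovery and target sets and standardize both traits.
2. In discovery, I'll fit urate ~ aⱼGⱼ + BMI + bⱼ(Gⱼ×BMI) + covariates for each dosage Gⱼ.
3. In the same people, I'll fit BMI ~ dⱼGⱼ + covariates.
4. In the target set, I'll calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_BMI = ΣdⱼGⱼ. If S_BMI barely predicts BMI, this approach is unsuitable.
5. I'll fit urate = β₀ + β₁S_add + β₂BMI + β₃S_int + β₄(S_int×S_BMI) + covariates + ε and test β₄ = 0. Measured BMI and S_int both stay as main effects.
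6. I'll repeat steps 2–5 with urate as the exposure and BMI as the outcome.
7. I'll correct for two directions, using 0.025 for each.

I'll lose power because the score captures only part of BMI. Since the approach is supported mostly by simulation, I'll also check both directions on our genotypes, generating null and one-way interactions with and without exposure-dependent residual variance.

If just one direction is significant and the other had reasonable power, I'll report directional asymmetry without claiming a causal effect. Two significant results may mean mutual modification. Anything that appears only under the clinic's original model goes down as unresolved.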